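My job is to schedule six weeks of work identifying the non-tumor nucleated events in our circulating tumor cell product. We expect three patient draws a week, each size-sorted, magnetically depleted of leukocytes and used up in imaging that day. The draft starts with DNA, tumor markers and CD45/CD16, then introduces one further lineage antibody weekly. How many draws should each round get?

Before dividing up samples, I notice that all the rounds ask what is on an object's surface, although objects get in by size. Anything bulky without a surface escapes removal and fails every such test, however often repeated. Bare nuclei do exactly this, and can be the largest background class, well above erythroblasts. We could consume eighteen draws and leave about half the events nameless.

I'll drop the weekly additions. Week one goes to titrating fluorescent concanavalin A, which stains the nuclear envelope, until it separates deliberately isolated nuclei from whole cells. Every later draw gets one combined panel: the starting stains, the lectin, glycophorin A and CD41, with healthy blood processed alongside. I'll score lectin-positive events lacking tumor and lineage markers as bare nuclei, verify missing cytoplasm in brightfield, and report each class per milliliter and as a fraction of background.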